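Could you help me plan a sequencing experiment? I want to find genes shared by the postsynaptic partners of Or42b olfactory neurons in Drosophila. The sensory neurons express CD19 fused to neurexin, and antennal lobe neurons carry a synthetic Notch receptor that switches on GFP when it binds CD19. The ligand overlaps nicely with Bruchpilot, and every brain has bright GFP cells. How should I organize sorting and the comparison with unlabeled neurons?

Establish who is being labeled before sorting. Neurexin fusions can label non-partners despite convincing active-zone enrichment, probably because leftover ligand on axon shafts activates passing neurons. Those cells would contaminate your partner expression profile, and dissociation destroys the anatomy that would expose them.

Obtain synaptobrevin and syndecan fusions, the better starting choices, and test them beside yours. Results vary between laboratories, so check all three. Keep your Or42b driver, restrict a neuroligin-tailed receptor to projection neurons across many glomeruli, and use membrane-bound GFP.

Count labeled uniglomerular neurons whose dendrites lie outside DM1, the donor glomerulus. Reject any ligand whose count exceeds that in driverless controls. Tally multiglomerular cells separately, since they may be real partners.

Next, compare DM1 labeling with known cell numbers and stain for tagged receptor, because missed partners would end up in your negative pool. Recheck specificity if you increase ligand dose.

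Then sort positive and negative receptor-expressing cells using a ligand that passed. Treat unfamiliar partners as candidates until electron microscopy or paired recordings confirm them.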